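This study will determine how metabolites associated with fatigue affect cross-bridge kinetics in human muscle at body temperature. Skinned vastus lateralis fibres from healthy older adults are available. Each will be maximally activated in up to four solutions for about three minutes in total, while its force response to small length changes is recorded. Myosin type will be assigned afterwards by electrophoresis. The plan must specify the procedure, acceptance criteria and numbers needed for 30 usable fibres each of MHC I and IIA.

A hasty plan would assume that most IIA fibres fail at 37°C, and would either oversample heavily or cool the bath. Their fragility appears protocol-dependent, and cooling can reverse the effect of phosphate with acidosis on their kinetics. We will work at 37°C and expect about 5% exclusions in both types, using all these steps together.

1. Fix both ends with dye-marked glutaraldehyde, 1–2 mm apart, and attach fresh T-clips over the fixed regions.
2. Supply experimental solutions with 5 mM ATP, 15 mM creatine phosphate, creatine kinase and 1 mM dithiothreitol.
3. Adjust sarcomeres to 2.65 µm, activate maximally at 15°C, relax and readjust.
4. Warm the relaxed fibre to 37°C over 1–2 minutes, rezero force and transfer through low-EGTA pre-activating solution.
5. Measure plateau tension in randomly ordered solutions. Without relaxing, repeat the order, oscillating by 0.05% of length at 3–200 Hz for about 40 seconds each.
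6. Fit the complex modulus as Y(ω) = A(iω/α)^k − Biω/(2πb + iω) + Ciω/(2πc + iω). Here ω is angular frequency, α = 1/s, A and k describe structural viscoelasticity, and B and C are cross-bridge magnitudes. The force-production and detachment rates are 2πb and 2πc.
7. Compare tension before and after each sweep, excluding fibres with losses above 10% or poor fits.

Abundance will govern the workload. We will assume 35% MHC I, 55% IIA and 10% hybrids until our gels provide estimates. The total is therefore 30/(0.95 × 0.35), rounded up to 91 fibres, or 98 with a conservative 12% exclusion allowance. Preparation breakages are additional.

Because these expectations have a narrow evidence base, we will check that tension loss is similar across types and solutions. Exclusions clearly above 12% will prompt inspection of fixation and handling before any cooling. We will not extend the allowance to slack tests, force–velocity measurements, longer activations, IIX fibres or diseased muscle.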